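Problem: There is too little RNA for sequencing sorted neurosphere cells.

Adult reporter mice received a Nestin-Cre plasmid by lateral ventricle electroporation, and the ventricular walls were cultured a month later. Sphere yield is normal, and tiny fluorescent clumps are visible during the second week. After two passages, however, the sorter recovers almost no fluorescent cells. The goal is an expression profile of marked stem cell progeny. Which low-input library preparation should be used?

The telling detail is that fluorescence was confined to tiny clumps. Adult ventricular electroporation mainly labels ependymal-layer cells, whose clusters stall at 5-10 cells and disappear on passaging. It essentially misses sphere-forming cells, so a more sensitive library would profile the wrong population.

Restart with tamoxifen-induced GFAP-CreERT2 reporter mice. In about three animals, confirm that labeled spheres exceed a preset size and survive passage, then expand and sort. Changing plasmid promoters or waiting eight weeks is unlikely to help. Evidence across protocols is thin, so check remaining cultures by the same criteria.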